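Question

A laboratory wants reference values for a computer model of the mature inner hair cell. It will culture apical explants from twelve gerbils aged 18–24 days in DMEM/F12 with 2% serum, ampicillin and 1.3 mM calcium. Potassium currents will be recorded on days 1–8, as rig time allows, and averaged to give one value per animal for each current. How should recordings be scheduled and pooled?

Model answer

Counting cells as independent replicates would be the familiar error, but averaging by animal avoids it.

Pooling across days assumes that the preparation is stationary. This fails when cells are deprived of something that continually maintains their state, because time since isolation then determines the result. Here millimolar calcium removes most of the resting transducer current on which maturity depends. The averages would underestimate BK and include an immature conductance, giving a model of a cell that is neither adult nor juvenile. More animals would not remove the bias.

The cells are recordable throughout the eight days, but lose fast BK by about day 5 and regain the inward rectifier I_K1, about 100 pA by day 8. The days must therefore not be pooled.

Stagger the dissections and take the mature reference values from acute tissue. If culture is unavoidable, buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checking the concentration, to increase resting transducer current and preserve more BK. Record on a fixed early day, and compare each current with acute values before admitting it to the model.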